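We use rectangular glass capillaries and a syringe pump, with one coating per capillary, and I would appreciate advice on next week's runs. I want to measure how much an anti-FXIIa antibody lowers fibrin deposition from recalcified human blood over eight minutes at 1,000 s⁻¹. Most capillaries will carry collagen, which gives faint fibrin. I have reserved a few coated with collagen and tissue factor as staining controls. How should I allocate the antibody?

Make the collagen/tissue factor capillaries your main test. Plain collagen leaves little fibrin to remove, whereas immobilised tissue factor yields more that can still depend partly on FXIIa. Start near 500 pM and titrate until vehicle fibrin builds mainly between minutes four and eight. Run antibody and vehicle on both coatings for every donor, then compare the absolute drops in coverage, showing baselines. Not every lab sees this dependence, so check yours with corn trypsin inhibitor (40 µg/mL at collection), and adjust the coating if it does nothing.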